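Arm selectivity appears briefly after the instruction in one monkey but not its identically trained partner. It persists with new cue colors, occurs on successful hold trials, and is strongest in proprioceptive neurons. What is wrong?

Probably nothing is wrong with the recording. Most likely one monkey slightly tenses or shifts the instructed arm, and proprioceptive neurons report it. A twitch can stay within even a strict hold tolerance, and identical training doesn't guarantee identical strategies.

- In each monkey, decode the instructed arm from post-cue motion on successful trials, cross-validated against shuffled labels. Decoding only in the selective monkey supports a twitch without proving it.
- Average each hand's velocity or force traces by instructed arm at high gain, with a pre-cue baseline, and compare selectivity between the stillest and most active trials.
- Record EMG from both arms and shoulders in both monkeys, aligned to the instruction, since tensing can be motionless. Muscle activity that precedes and predicts the firing supports feedback from covert movement.
- If selectivity leads EMG or survives in quiet trials, consider central preparation or attention to that limb.

If it is a twitch, tightening the hold criterion may only shrink it. Exclude that epoch or label it possibly movement-related, report the animals separately, and rest planning claims on the monkey whose motion is uninformative.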